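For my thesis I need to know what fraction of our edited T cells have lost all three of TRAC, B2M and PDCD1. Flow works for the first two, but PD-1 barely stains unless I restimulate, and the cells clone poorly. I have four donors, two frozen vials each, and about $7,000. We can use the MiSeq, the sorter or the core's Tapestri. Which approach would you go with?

I'd use the Tapestri, with all four donors pooled. It reads the three loci in the same cell without cloning or restimulation, and pooling should bring it within budget. Allow roughly $2,000 to $3,000 per run plus the custom panel, but get a quote and lead time first, since you may only afford one run.

Design a small panel with each cut site well clear of the primers and covered by the reads. Add a few flanking amplicons to flag large deletions, and 20 to 30 common SNPs to separate donors. You'll need each donor's SNP genotypes from bulk DNA to identify them.

Thaw one vial per donor, rest the cells for a few hours, sort for viability and pool equally. Spike in 5 to 10% unedited cells from a fifth donor to measure allele dropout and false calls. Recovering 1,000 genotyped cells per donor gives a sampling margin of about three points either way. Keep the second vials for a repeat.

Count a cell as a predicted triple knockout only when both alleles of every gene are disrupted, and report in-frame edits and missing calls separately. Make sure the analysis treats two different indels in one cell as biallelic, and remember that dropout can make a heterozygote look like a knockout. Short Tapestri amplicons may also undercount deletions over roughly 40 bp, even with intact primer sites. Save some of the pool to compare indel lengths at all three loci on the MiSeq, and distrust zygosity wherever long deletions are depleted.

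From the same thaw, sort about 50,000 cells per donor that are negative for both CD3 and B2M, and sequence PDCD1 on the MiSeq as a cross-check. If 90% of those alleles are disrupted, between 80% and 90% of the sorted cells have lost both copies. Multiply that range by the double-negative fraction to bracket your answer.

If you have leftover DNA, check PDCD1 before ordering the panel. With disruption around 90% or higher, sorting plus MiSeq may be all your thesis needs, at a fraction of the cost. At 70%, the range widens to 40 to 70%, and Tapestri earns its price.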